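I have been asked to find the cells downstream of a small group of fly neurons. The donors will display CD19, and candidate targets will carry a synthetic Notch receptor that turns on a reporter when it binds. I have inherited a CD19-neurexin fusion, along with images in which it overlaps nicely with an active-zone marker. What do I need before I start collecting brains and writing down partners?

I need cells that should stay dark. Neurexin fusions can label non-partners despite convincing active-zone enrichment, probably because leftover ligand signals at nonsynaptic contacts. Staining therefore cannot choose my construct. I will start with synaptobrevin and syndecan fusions, express each in one olfactory receptor neuron class, and put the receptor in projection neurons across many glomeruli. Then I will count labeled uniglomerular neurons with dendrites outside the donor glomerulus, rejecting any ligand that exceeds driverless background. Results differ between labs, so I must check known non-partners in my own circuit too.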